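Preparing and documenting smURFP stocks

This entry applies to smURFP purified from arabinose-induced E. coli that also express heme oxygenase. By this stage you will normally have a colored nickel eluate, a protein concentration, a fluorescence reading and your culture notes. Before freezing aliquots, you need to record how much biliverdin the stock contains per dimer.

Bright stocks arise whenever some chains capture biliverdin, even if most remain empty.

1. Check the induction, because loading isn't fixed at one per dimer. Expect mostly empty chains at 0.02% arabinose and mostly filled ones at 0.002%.
2. Run denaturing LC-MS on every batch, since these expectations have limited support.
3. Record 2 × holo/(apo + holo), assuming similar ionization, because both sites can fill. Holo is 583 Da heavier.
4. For near-saturation, induce weakly first, as this helps most. Then incubate with tenfold excess biliverdin, repurify to remove free pigment, and measure again.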